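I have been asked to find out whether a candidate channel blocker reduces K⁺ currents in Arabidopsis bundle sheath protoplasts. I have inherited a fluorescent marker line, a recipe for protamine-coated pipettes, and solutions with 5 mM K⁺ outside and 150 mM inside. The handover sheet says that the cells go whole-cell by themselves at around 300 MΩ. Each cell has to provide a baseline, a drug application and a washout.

Going whole-cell at 300 MΩ means that these protoplasts are open before they have a gigaseal. My habit would be to dial in −70 mV and let the seal improve, but in such cells that often starts an inward current that builds until the recording is gone. I could lose them long before washout.

So I will have the command at 0 mV before I touch a cell, and leave it there until the current shrinks and levels out, which should usually take under ten minutes. Starting earlier could also make ordinary settling look like block. A poor seal passes little current near zero, so I need small test steps to judge input resistance and access.

I can still use brief negative pulses, with 20–30 seconds back at 0 mV between sweeps. Most of the AKT2-like conductance may stay open there. I will accept that and turn off leak subtraction, which would remove part of the current I am testing.

This advice comes from just one laboratory, so I will log drift and survival in my first cells.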